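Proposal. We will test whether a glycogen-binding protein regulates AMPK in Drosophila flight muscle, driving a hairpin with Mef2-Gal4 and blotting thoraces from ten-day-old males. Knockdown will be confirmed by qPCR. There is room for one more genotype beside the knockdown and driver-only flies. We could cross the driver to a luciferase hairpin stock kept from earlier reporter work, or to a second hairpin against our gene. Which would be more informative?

Review. So far, the treated animals differ from the controls both in losing a target and in containing the tool that removes it. Whenever a whole agent is omitted, effects of its mere presence pass for effects of its special function. In test-tube ubiquitin reactions, for example, the truncated ligase HUWE1 can require a carrier protein even when that protein cannot carry ubiquitin. Nobody knows why, but leaving it out makes it look catalytically active.

Your driver-only flies are that omission. If hairpin expression itself raises phospho-AMPK, both gene-specific hairpins could agree, and you would wrongly declare a new regulator. The qPCR would not warn you.

Choose the luciferase cross. In fly neurons, a driven hairpin with no target can raise head phospho-AMPK roughly two- to threefold. The evidence is limited and muscle is untested, so this is a suspicion that the cross should settle. Match vector, landing site and background, rear the three genotypes together, and blot them side by side. Luciferase-hairpin signal divided by driver-only signal estimates the artifact, while knockdown divided by luciferase-hairpin signal estimates your gene's effect.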